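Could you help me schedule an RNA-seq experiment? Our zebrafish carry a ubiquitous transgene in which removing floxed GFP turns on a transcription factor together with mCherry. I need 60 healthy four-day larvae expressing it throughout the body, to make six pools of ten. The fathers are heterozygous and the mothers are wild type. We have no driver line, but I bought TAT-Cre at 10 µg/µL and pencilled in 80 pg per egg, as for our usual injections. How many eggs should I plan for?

Plan for about 240 eggs, but first raise the dose to 1 ng. At 80 pg you should expect no visible recombination. That amount suits mRNA, probably because each message is translated repeatedly, whereas injected protein is never replenished. Even 0.5 ng gives mostly mosaics, whose unswitched cells would dilute your expression differences.

On the morning, dilute the stock tenfold in ultrapure water on ice, giving 1 µg/µL. Inject 1 nL into the cell at the one-cell stage. If your calibration is uncertain, lean towards 2 ng.

Roughly two thirds of carriers should be both healthy and fully converted. Allowing two carriers per larva wanted makes 120, and your heterozygous fathers double that to 240 eggs. Collect extra for uninjected and mock-injected controls.

At four days, pool only larvae with even mCherry and no GFP. These expectations rest on one lot and one reporter, so try 0.5, 1, 2 and 5 ng on a spare clutch before booking the sequencing, and use whichever yields the most healthy, fully switched larvae.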